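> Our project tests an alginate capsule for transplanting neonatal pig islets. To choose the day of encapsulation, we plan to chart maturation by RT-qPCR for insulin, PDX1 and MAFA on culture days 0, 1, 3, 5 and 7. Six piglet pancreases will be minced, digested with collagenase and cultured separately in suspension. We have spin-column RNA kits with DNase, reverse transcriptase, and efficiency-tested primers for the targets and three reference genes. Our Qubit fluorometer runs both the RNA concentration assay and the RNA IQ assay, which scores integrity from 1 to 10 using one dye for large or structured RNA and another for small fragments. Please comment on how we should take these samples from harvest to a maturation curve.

These samples will change in more than maturity. Freshly digested neonatal pancreas contains abundant acinar tissue, known to be rich in RNase, and most of that tissue disappears during culture. RNA damage is therefore likely to be worst on the early days, which could exaggerate an apparent rise in expression.

Genomic DNA and unequal primer efficiencies are already covered, and separate cultures provide six true replicates. Three reference genes will correct for loading, but will cancel degradation only if their amplicons suffer as much as those of the targets.

The IQ assay appears to close that gap, but it measures what leaves the column. Standard spin columns discard much of the RNA below about 200 nucleotides, which removes the material that the small-fragment dye detects. The retained pieces are mostly ribosomal and can remain folded enough to bind the other dye despite being cut. Damaged RNA could consequently score well, giving false reassurance precisely on days 0 and 1. The size of this error is uncertain, but the risk is substantial enough that IQ should not decide which samples are comparable.

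Each aliquot should be pelleted briefly and homogenized immediately in guanidinium buffer with reducing agent, before any freezing. After column purification and DNase treatment, Qubit can set the RNA input, while integrity should be judged by size, using a denaturing gel or capillary electrophoresis. Doing this on the first pancreas will show whether the early samples are usable before the other five are spent. Subsequent samples should meet the same standard, with clearly degraded ones omitted.

Equal inputs can then be reverse transcribed together, normalized to the geometric mean of the references, and plotted for each piglet. Acinar loss will raise all three targets even in intact RNA, so the curve describes endocrine enrichment together with maturation, with MAFA relative to insulin being more suggestive of the latter. Encapsulation should be scheduled for the earliest day on which the curves level off in electrophoretically intact samples, or provisionally day 7 if they are still rising.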